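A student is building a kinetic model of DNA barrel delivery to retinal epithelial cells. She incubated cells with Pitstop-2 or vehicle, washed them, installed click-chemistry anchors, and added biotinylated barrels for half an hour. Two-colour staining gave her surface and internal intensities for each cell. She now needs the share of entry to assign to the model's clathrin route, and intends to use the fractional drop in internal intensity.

The cells met the drug before they received anchors or barrels, so the two groups may have bound different amounts.

**Question 1. What should she expect each signal to do?**

She should expect both to be below vehicle, leaving the size of the surface drop open. Pretreatment can weaken attachment even when the anchor chemistry should need no endocytic machinery. Barrels also keep arriving from the medium, so there is no fixed total that forces the surface signal up when entry slows. Her intended parameter would credit any lost binding to clathrin and carry that error into every simulation.

**Question 2. How can she separate attachment from entry?**

First, she should titrate Pitstop-2 against binding and cell health, keeping buffer and treatment order fixed. Next, she should check anchor loading with a fluorescent complementary strand and confirm that unpermeabilised cells show almost no internal colour. From background-subtracted values per cell, she then calculates S = drug surface/vehicle surface and I = drug internal/vehicle internal. An I far below S suggests an entry defect, whereas similar values could reflect attachment alone.

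Most importantly, she should vary the barrel dose in vehicle cells and plot internal against surface intensity. Uptake can change less steeply than binding, so I/S is too crude to use as a model parameter.

**Question 3. What belongs in the model?**

She should read the expected internal intensity from that curve at the treated cells' surface intensity. Then 1 − observed/expected is a provisional estimate of drug-sensitive entry, with binding loss represented separately. If treated cells sit on the curve, these data establish no clathrin share. Before naming the route, she should test another anchor, unanchored barrels and binding at 4 °C. The evidence for binding loss is narrow and this correction is unvalidated, so she should run the model over a range of values.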